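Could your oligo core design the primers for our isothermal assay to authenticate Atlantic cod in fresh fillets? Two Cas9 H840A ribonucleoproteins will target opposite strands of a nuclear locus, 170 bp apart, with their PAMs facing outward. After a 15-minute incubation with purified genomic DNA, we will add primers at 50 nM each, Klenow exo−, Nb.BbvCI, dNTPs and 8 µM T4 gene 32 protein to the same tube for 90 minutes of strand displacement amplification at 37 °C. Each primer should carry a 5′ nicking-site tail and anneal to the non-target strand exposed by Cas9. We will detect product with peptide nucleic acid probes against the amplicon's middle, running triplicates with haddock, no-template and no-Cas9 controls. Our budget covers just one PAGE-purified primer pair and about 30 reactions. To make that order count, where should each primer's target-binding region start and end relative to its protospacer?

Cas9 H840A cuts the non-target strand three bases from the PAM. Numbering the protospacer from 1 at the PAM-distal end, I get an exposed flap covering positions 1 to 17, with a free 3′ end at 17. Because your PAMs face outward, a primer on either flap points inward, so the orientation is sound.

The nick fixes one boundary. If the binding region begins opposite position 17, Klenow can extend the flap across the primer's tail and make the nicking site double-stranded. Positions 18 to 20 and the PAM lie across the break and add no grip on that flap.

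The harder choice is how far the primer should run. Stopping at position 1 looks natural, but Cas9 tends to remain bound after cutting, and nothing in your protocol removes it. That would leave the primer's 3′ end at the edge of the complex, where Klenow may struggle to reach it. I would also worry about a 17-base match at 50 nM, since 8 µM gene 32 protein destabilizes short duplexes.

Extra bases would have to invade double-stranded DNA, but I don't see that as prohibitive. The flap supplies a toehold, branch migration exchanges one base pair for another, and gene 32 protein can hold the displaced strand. To choose the length, though, I need to follow the polymerase to the far end, where the second Cas9 is probably still sitting. If Klenow cannot dislodge it, each first-round strand will stop near that protospacer's inner edge. The other primer's 17 flap-binding bases would then have nothing to pair with on that strand. Its extension would have to hold alone, and if it were short or rich in A and T, you could get linear copying without exponential amplification.

I would therefore size each extension by its own predicted melting temperature, leaving the flap segment and tail out of the calculation. With dilute primer and so much gene 32 protein, I want it well clear of 37 °C, and would choose above 50 °C as a working margin.

Order each binding region complementary to the non-target strand, from position 17 through position 1 and roughly 20 to 25 bases further inward, adjusted for base composition. Longer oligos offer more chances for hairpins and dimers, so screen the finished pair with the nicking tails attached.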